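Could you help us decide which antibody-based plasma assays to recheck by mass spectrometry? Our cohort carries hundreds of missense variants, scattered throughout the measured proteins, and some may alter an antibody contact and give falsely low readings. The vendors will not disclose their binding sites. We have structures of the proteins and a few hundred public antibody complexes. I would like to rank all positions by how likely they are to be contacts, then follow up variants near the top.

Since your variants occur in both cores and surfaces, train a contact score whose background includes buried residues. The tempting comparison, contacts versus other exposed positions, erases much of the surface-versus-core composition that powers neighbourhood sums. Modelling exposure separately does not fully compensate, so your shortlist would rest on a poorer ranking.

In the public complexes, define epitopes at 4 Å from the antibody. Calculate L(a) = log[p_epitope(a)/p_all other residues(a)], using pseudocounts and discounting redundant sequences. On antibody-free biological assemblies, total L around each position with weight 1 − 0.8d/k, where d is Cα distance and the cutoff k starts near 22 Å. Rank by (1 − α) × total + α × exposure, taking exposure as minus the neighbour count in the side chain's half-sphere. Fit within homology-separated training folds and check held-out all-residue AUC.

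Recheck assays with top-ranked variants first. These scores cannot identify a particular vendor's epitope, and buried variants can still affect readings through misfolding. If you narrow the list to exposed variants, choose between backgrounds by surface-only AUC, because the advantage there is unsettled.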